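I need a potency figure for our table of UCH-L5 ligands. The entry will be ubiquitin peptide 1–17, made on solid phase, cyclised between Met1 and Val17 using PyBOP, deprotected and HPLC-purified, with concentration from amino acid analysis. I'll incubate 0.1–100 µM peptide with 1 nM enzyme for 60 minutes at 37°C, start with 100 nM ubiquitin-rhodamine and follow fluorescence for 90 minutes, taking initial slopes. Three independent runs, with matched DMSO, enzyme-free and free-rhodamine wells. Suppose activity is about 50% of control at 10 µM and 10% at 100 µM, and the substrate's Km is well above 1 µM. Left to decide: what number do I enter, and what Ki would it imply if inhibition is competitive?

Half the activity remains at 10 µM, so the IC50 is about 10 µM. A simple one-site curve then predicts 1/(1 + 100/10), or 9% activity, at 100 µM, which agrees with the 10% seen. With only 1 nM enzyme, depletion of peptide by binding is negligible.

Could joining Met1 to Val17 distort the hairpin and shift the potency? These residues lie close together in the native hairpin, so closure suits the fold. More to the point, the cyclic peptide is both the compound assayed and the compound listed, so any effect of cyclisation is part of its real potency.

For competitive inhibition, Ki = IC50/(1 + [S]/Km). With 0.1 µM substrate and Km well above 1 µM, [S]/Km is well below 0.1. The correction is therefore under 10%, probably smaller than the scatter between runs.

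I'll enter **IC50 ≈ 10 µM for cyclic ubiquitin 1–17**, with the spread from the three fitted curves. Assuming competitive inhibition, this implies **Ki ≈ 10 µM**.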